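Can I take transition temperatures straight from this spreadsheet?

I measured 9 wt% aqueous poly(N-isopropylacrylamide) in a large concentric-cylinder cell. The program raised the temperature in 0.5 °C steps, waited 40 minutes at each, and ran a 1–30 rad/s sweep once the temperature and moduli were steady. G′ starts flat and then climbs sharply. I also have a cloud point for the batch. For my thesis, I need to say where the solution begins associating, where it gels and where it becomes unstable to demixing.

Best answer: Your 40-minute waits, ending in steady readings, mean that you can use the temperatures as recorded.

Large cells cause trouble during continuous, rapid heating. A transition can then appear too cold, perhaps because the sensor has not caught up with the solution. Findings vary between laboratories, so if you ever switch to ramps, try several rates to learn the direction of your error and stay where the onset stops shifting. In your present data, sensor and solution both had time to settle, so carry on with the normal analysis.

1. Plot G′ against temperature and mark where it leaves the baseline. Confirm that this happens at the same temperature across 1–30 rad/s.

2. Call that temperature the pre-gel onset. Chains can associate before they form a network spanning the sample, so gelation may lie a few degrees higher.

3. Calculate tan δ = G″/G′ for every sweep. The gel point is the temperature at which tan δ is independent of frequency. There, the relaxation exponent is n = 2δ/π, with δ in radians. Simply taking G′ = G″ gives the same answer only when n is 0.5.

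4. Check that the gel point lies below your cloud point. If it does, plot [G″²/(G′T)]^(2/3) against 1/T at one frequency, with T in kelvin.

5. Fit only the last straight stretch between gelation and clouding, because growing clusters alter the earlier slope. Extend the line to zero and take the reciprocal of that value of 1/T to estimate the spinodal. You may need finer steps if the stretch contains few points.

6. Compare the estimate with the local minimum in G″, if one is visible. Describe it as a rheological estimate, since scattering can give a somewhat different value.

For replicates, load fresh solution or allow a long cold hold, as the associations are slow to dissolve.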